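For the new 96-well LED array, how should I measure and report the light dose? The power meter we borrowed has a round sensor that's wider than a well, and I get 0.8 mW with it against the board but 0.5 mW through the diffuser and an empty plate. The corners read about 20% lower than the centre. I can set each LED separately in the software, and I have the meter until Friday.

Report irradiance at the cells in mW/cm², measured through the diffuser and plate.

1. Set the meter to your LED wavelength, zero it, and warm up the array.
2. Mask the sensor with a black aperture of known area, smaller than a well, and divide power by that area. Your 0.5 mW only converts directly if the whole sensor was evenly lit.
3. Measure each well at cell height (a cut-down spare plate helps), adjust the LEDs to match the dimmest within about 5%, and recheck with neighbours on.
4. Before Friday, record five or so settings for a calibration curve, and cross-calibrate a cheap photodiode for later checks.

In the methods, give wavelength, irradiance and its spread, pulse pattern, duration and total dose in J/cm² (W/cm² times seconds lit).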